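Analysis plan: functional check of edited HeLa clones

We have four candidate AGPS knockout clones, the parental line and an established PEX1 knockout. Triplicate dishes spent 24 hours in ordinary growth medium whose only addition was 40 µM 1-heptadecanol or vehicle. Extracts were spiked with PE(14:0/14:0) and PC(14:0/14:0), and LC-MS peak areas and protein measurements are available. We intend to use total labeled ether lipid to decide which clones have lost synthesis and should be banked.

The summed signal will be the endpoint. Pooling becomes misleading when cells receive palmitate, which can lower labeled ether phosphatidylcholine (PC) in wild type and restore only ether phosphatidylethanolamine (PE) in beta-oxidation mutants. These dishes received no extra fatty acid, so both classes will report a synthesis defect and can be combined.

1. We will integrate O-37:4, O-37:5, O-39:6 and O-39:7 in both classes, retaining species that are abundant and rise with labeling time in parental cells. Odd-chain diacyl lipids will be excluded because they form without peroxisomes.
2. Each abundance will be calculated as (species area / class standard area) × standard amount / mg protein.
3. We will subtract the matching vehicle abundance from each labeled abundance, add the differences, and report the total in arbitrary units.
4. Each clone will be compared with the parental line and the PEX1 knockout, which should show almost no synthesis.

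Clones with totals near that negative control will be banked. Conclusions will concern net incorporation, since supplying heptadecanol leaves the cells' own fatty alcohol production untested.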